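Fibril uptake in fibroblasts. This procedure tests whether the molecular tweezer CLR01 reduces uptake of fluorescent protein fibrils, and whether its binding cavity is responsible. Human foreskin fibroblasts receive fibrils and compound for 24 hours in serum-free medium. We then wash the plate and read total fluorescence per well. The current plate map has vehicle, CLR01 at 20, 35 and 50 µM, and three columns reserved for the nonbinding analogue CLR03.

1. Titrate each compound under assay conditions using MTT and nuclear counts. CLR03 can reduce viability above 16.7 µM while CLR01 is tolerated at 50 µM, though the evidence is limited.
2. Give each its own ceiling, such as the highest dose retaining 90% of vehicle viability, because cell loss mimics blocked uptake.
3. Add matched pairs below both ceilings, provisionally 5 and 15 µM, because testing specificity requires equal, tolerated doses.
4. Compare higher CLR01 doses with vehicle, monitoring viability. Report cavity dependence there as untested, because they lack a matched control.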